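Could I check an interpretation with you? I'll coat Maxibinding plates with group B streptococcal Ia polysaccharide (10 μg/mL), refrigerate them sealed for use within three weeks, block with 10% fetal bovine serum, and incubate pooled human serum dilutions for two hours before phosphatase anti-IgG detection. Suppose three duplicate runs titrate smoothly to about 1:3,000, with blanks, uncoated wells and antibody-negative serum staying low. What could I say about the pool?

Your reading depends first on antigen remaining on the plate. Polysaccharide could detach or degrade during storage, but it is generally stable when sealed and cold near neutral pH. A severe loss would give weak or progressively poorer curves, which does not fit three runs titrating smoothly to the same endpoint. Storage is therefore unlikely to alter your interpretation.

The other question is what the IgG recognises. Low blanks, uncoated wells and negative serum argue against binding to plastic or bovine blocking proteins, and against general IgG stickiness. Antibodies to residual group B carbohydrate or protein could contribute, but dominating the signal would require appreciable contamination, which is less likely with well-purified material. Inhibition by soluble Ia, but not by another serotype, would confirm a strict serotype-specific claim.

You can say that the pool contains IgG that reproducibly binds the Ia polysaccharide preparation, with an endpoint titre of about 1:3,000 under your assay conditions and cutoff. That describes the pool as a whole, and does not establish individual donors' levels, an absolute antibody concentration or protective activity.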